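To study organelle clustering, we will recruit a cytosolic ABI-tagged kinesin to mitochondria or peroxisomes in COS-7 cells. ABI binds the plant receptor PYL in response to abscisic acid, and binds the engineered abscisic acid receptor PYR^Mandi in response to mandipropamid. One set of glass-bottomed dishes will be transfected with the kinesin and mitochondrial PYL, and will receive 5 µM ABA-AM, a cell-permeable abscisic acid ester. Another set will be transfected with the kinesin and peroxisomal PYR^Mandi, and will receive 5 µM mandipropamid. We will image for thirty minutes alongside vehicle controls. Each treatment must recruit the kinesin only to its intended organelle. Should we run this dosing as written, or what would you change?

My first thought is whether either ligand can engage the other receptor. PYR^Mandi is derived from an abscisic acid receptor, and both receptors bind the same ABI partner, so I would want to establish selectivity if they shared a cell. But they are in separate dishes. Cells given ABA-AM contain only mitochondrial PYL, and cells given mandipropamid contain only peroxisomal PYR^Mandi. Even substantial cross-reactivity would have no second receptor to act on, and COS-7 cells have no native counterpart that should recruit ABI elsewhere.

What else comes in with the compounds? Cleaving the acetoxymethyl ester releases formaldehyde and acetate, but 5 µM for half an hour is a modest load, comparable to ordinary dye loading. Mandipropamid targets oomycete cellulose synthesis, which these cells lack. It is lipophilic, but I see no reason to expect it to rearrange organelles at this dose. The solvent is covered by the vehicle controls. Both concentrations seem reasonable for recruitment within minutes, leaving time for transport.

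The proteins also have activities of their own. An overexpressed kinesin can move along microtubules without cargo, and some ligand-independent binding between ABI and its receptor is possible. Membrane anchors can themselves alter organelle shape or distribution. All of those would appear in the transfected vehicle dishes, and none calls for a different dose. Mitochondria and peroxisomes do make contacts, so one might occasionally be tugged along with the other, but that would not mean the motor had been recruited to it. The site of recruitment is set by each receptor's anchor, and nothing here suggests faulty targeting.

I would run the dosing as written, with 5 µM ABA-AM and 5 µM mandipropamid in their separate dishes and thirty minutes of imaging alongside vehicle. With only one receptor in each cell, I am confident the treatments need no change.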